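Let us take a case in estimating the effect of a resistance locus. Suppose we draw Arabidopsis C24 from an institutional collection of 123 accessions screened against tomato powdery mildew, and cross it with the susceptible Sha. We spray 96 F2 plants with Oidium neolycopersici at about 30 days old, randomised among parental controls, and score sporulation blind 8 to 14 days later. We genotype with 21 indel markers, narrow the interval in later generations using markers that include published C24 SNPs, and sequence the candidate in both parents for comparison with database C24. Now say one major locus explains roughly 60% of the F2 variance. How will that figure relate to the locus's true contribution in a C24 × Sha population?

Picture one F2 plant as the spores land. They germinate within hours, attempt penetration over the first day or so, and, if the leaf permits, establish colonies that sporulate in about a week. At 8 to 14 days we are seeing the accumulated outcome of its defence. Uneven spraying adds noise, but randomisation keeps that from tracking genotype.

Could our plant have a parent that isn't really C24? Collections do suffer mix-ups, but a different accession would probably disagree with the published C24 SNPs and the database sequence, both of which we check. Nothing here suggests such a mismatch.

Could selecting the strongest peak inflate its effect? That matters when a locus barely clears the detection threshold. Here, 60% in 96 plants corresponds to a LOD of roughly 19, against a threshold near 3 to 4. We would detect such a locus virtually every time, so selection adds very little bias.

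Our 21 markers lie roughly 25 cM apart, so recombination could pull the estimate down. Using only the nearest marker might lose about a fifth of the explained variance, while interval mapping largely corrects this.

We should therefore read 60% as a sound, approximately unbiased estimate of the locus's contribution in this F2, with rough sampling uncertainty of 10 to 15 percentage points either way, and somewhat conservative if it came from a single marker. It describes phenotypic variance under these infection and scoring conditions, and the locus's share of the genetic variance will be higher.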